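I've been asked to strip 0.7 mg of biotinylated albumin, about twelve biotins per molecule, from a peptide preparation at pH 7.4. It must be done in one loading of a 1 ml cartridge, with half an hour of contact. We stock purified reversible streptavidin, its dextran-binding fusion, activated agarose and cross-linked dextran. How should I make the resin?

Weak binding is the usual fear with reversible streptavidin, but that concerns singly biotinylated proteins, and this one has plenty of biotins.

What catches my eye is the fixed space. When a bed can't grow, the number of capture molecules in it matters as much as how well each works. An attachment that presents them neatly can also leave room for fewer, probably because the anchor and linker occupy surface themselves.

The fusion tempts me because amine coupling spoils some sites. Yet dextran fills up at roughly 5 nmol of tetramer per ml, whereas agarose coupled at 1 mg/ml carries roughly 15. Even at one and a half albumins per tetramer instead of one, the fusion would hold only about 0.5 mg, and the rest would stay with my peptides.

So I'll choose by density multiplied by targets bound per ligand, which gives amine coupling twice the capacity, about 1 mg/ml. I'll couple at 1 mg of streptavidin per ml of settled agarose, putting my load below 80% of capacity. Before committing the peptides, I'll overload a spare bed for 30 minutes and subtract the albumin in the flow-through and washes from the input. I want at least 0.9 mg retained.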